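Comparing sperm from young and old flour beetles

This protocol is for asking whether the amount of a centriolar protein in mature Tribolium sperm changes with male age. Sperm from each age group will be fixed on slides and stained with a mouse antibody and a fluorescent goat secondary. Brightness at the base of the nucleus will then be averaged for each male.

1. Find out what the secondary contributes before comparing ages. Most goat and donkey IgG conjugates create a spot of their own at the nuclear base in mature Drosophila melanogaster sperm. The effect is known in that fly and may or may not occur in beetles.
2. For each age, image secondary-only and antibody-free sperm under identical conditions. A spot unique to the former is reagent background, which subtracting a nearby empty area will not remove.
3. Score only mature sperm on these controls, because fly spermatocytes and early spermatids can conceal the problem.
4. If a spot appears, test an anti-mouse made of chicken IgY or alpaca VHH, the types that avoid it in flies, by repeating step 2. Merely changing the dye is unreliable.
5. Check that the full stain exceeds a matched nonimmune mouse IgG control. An empty secondary-only image demonstrates neither detection nor primary specificity.
6. Select one secondary that passes both checks, and use it for every age group so that the intensities are comparable.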